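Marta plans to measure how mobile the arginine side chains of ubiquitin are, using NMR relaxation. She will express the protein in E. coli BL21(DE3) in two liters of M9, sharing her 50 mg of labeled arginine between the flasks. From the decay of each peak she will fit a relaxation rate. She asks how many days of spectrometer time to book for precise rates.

The booking depends on signal strength, and her 25 mg/L is likely to give weak peaks. In this system, incorporation stays low up to about 40 mg/L, then rises steeply and is high at 80–120 mg/L. Her 50 mg would be better spent in 500 mL, giving 100 mg/L, although she will harvest less protein. Results differ between labs, so she should first measure the labeled fraction in a small culture by peptide mass spectrometry. Once that is satisfactory, she should make the concentrated batch and book time from its first spectrum.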